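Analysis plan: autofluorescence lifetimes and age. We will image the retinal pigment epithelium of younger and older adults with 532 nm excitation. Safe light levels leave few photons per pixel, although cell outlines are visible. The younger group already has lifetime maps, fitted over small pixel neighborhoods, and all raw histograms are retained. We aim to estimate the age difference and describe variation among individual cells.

Both groups will be processed identically, with one fit per cell. In dim retinal recordings, this gives longer lifetimes than neighborhood fitting, possibly because pooling reveals the sparsely sampled slow tail. Reusing the younger group's maps could therefore mimic aging.

1. We will segment complete cells, exclude one-pixel borders, and sum each cell's raw histograms.
2. Sums with at least 300 photons will receive a biexponential maximum-likelihood fit, giving τm = a₁τ₁ + a₂τ₂, with a₁ + a₂ = 1.
3. We will run both methods on the same recordings and report paired differences. Evidence is thin and laboratories disagree, so the offset needs measuring locally. Good χ² values will not establish equivalence.
4. We will randomly thin cell histograms to neighborhood counts, which should lower τm if photon scarcity is responsible. Bayesian refits will test dependence on the estimator.
5. Single-cell comparisons will use phasor coordinates, the photon-weighted averages of cos(ωt) and sin(ωt), where ω is 2π times the repetition rate. Fit components repeat poorly even after pooling and will appear only as image averages.

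Sample size will reflect variation between participants.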